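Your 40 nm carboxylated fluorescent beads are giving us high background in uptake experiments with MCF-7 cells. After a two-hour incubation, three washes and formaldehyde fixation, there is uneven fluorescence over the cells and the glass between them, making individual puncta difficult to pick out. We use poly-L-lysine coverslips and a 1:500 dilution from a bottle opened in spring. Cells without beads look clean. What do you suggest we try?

The likeliest cause is the poly-L-lysine, which is positively charged and holds negatively charged carboxylated beads through any amount of washing. I would try these changes in order:

1. Grow the cells on uncoated glass for 48 hours, using collagen if attachment is poor. Preincubating with complete medium or 1% BSA for 30 minutes further reduces sticking.
2. Titrate the beads at 1:2,000, 1:5,000 and 1:10,000. At 40 nm, your current dilution can give too many to resolve individually.
3. Bath sonicate an aliquot for five minutes and dilute just before dosing, since aggregates cause patchiness. Replace the bottle if clumps persist or it has been frozen.
4. Wash with warm complete medium, then chase for 30 minutes without beads before fixing, so that more surface beads detach or enter endosomes.

For a quick diagnosis, take coated and uncoated coverslips without cells through your protocol. Fluorescence mainly on the coated one implicates poly-L-lysine, while clumps on both suggest aggregation.

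If a smooth haze remains over the cells, spin diluted beads through a 100 kDa filter and check the filtrate for free dye. Image promptly in PBS, avoiding alcohols, detergents and solvent-based mountants, which can extract dye. Confocal sections a micron or two above the glass will exclude much of the remaining background.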